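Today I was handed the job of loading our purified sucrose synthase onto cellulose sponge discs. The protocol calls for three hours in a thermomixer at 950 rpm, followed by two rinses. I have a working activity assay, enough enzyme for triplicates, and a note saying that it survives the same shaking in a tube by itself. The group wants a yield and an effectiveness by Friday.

My first thought is to see how many units vanish from the liquid and assign them to the discs. But that assumes the unbound enzyme stays healthy. Shaking with discs could inactivate it, and the note only covers a tube without them. If little binds, I might claim twice the real yield and half the real effectiveness.

So protein has to be my basis. I will measure total milligrams and units before loading (P₀, A₀) and in the supernatant pooled with both rinses (P₁, A₁). I need buffer shaken with a disc as the protein blank, and I must rule out precipitate, which would look like binding.

Because the preparation is pure, my yield is (P₀ − P₁)/P₀. For effectiveness, I will assay the rinsed discs under matching conditions and divide their units by (P₀ − P₁) × A₀/P₀.

I don't know yet whether this enzyme suffers at all. If A₁/P₁ falls below A₀/P₀ by more than my triplicates vary, it does. I would then try a lower speed, comparing units per gram of disc before changing the protocol.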